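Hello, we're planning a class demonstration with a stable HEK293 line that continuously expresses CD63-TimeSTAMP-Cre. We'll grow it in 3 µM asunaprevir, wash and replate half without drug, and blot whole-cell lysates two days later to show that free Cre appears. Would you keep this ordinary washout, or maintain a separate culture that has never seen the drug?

Reply: Fading expression often spoils a late time point, but your stable line takes care of that.

I did pause over the reliance on cleavage after a block is lifted. That can fail when a fixed stock of precursor has been packaged and removed from the cell. Extracellular vesicles made with this fusion in asunaprevir stay almost entirely uncleaved despite washing and warming, for unexplained reasons, so those have to be produced without drug.

Your sample has no such fixed stock. The cells go on making fusion for two days in drug-free medium, and those new molecules can cleave even if none of the older ones ever does. As you only need free Cre to appear, a separately maintained culture adds nothing. Wash and replate as planned, and have the class look for the band near 38 kDa.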